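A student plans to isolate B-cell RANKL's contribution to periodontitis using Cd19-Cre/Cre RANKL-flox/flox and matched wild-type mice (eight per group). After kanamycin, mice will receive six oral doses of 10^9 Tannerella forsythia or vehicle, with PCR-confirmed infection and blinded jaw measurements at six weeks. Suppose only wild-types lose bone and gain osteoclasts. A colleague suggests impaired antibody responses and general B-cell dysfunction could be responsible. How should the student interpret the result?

Let's write out the genotype first. The standard Cd19-Cre is a knock-in that disrupts Cd19, so with Cre/Cre we have no functional copy. Our mutants therefore lack both B-cell RANKL and CD19.

Would losing RANKL alone cripple antibody responses? Probably not, but losing CD19 is a substantial defect. It weakens B-cell receptor signalling, depletes B-1 and marginal zone cells, and impairs germinal centres and T-dependent antibody responses. With fewer activated B cells driving gingival inflammation, we could see no added osteoclasts or bone loss even with the RANKL gene intact. Weaker antibody protection might instead worsen disease, but we cannot assume that direction. PCR confirms infection and the vehicle groups establish baselines, yet neither separates the two defects.

So the colleague's concern holds. We can say that the combined genotype is protected, but we cannot assign that protection to B-cell RANKL. We should repeat with Cd19-Cre/+ RANKL-flox/flox mice against Cd19-Cre/+ mice with intact RANKL, checking deletion, B-cell subsets and anti-Tannerella IgG. If we must use the existing animals, we need Cre/Cre controls with intact RANKL to show whether CD19 loss alone protects.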